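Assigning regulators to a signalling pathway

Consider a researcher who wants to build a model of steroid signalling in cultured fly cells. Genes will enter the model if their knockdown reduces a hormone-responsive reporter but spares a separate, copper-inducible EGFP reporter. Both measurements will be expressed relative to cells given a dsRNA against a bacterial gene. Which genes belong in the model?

The model depends on what counts as sparing EGFP. A nominally inert dsRNA can lower inducible EGFP in fly cells, an effect known at doses near 100 nM with percent-positive scoring. Against that baseline, a general expression factor can look pathway-specific.

An unvalidated control should therefore share a plate with untreated cells, buffer-treated cells and an unrelated dsRNA lacking predicted off-targets. Preparation, screening dose and induction are held constant, and positive fraction and cellular intensity are measured in three independent experiments.

Close agreement of both dsRNAs with untreated cells justifies the original control. Similar losses with both call for a trial of less dsRNA and a baseline that remains dose-matched, while a loss with buffer directs attention to handling. A loss unique to the original control calls for a substitute without predicted 19-nucleotide matches to host transcripts. Substitution has been practised, though its success has not been established comparatively. After substituting, remeasure the retained genes with both reporters, and admit those that still reduce the hormone response while sparing EGFP.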